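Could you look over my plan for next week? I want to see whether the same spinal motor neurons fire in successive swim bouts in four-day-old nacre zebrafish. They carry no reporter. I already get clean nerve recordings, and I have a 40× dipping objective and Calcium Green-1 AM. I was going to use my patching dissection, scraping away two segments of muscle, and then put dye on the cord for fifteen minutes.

Stop dissecting once the skin is off, and extend the incubation to sixty minutes. Motor axons are thought to collect the dye within muscle, so scraping could cut both your loading route and the nerves you record. A bare cord may also let interneurons load, and fifteen minutes may leave somata dim. Those risks are reasoned rather than measured.

Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's. Under 0.02% tricaine, skin both flanks at midbody and soak the undamaged muscle for the hour, shielded from light. Rinse well, paralyze with 0.1 mM α-bungarotoxin, and wash out the tricaine. Image at about 20 Hz alongside your nerve recording, and compare which somata respond in each bout.

Expect upward of four in five local motor neurons to load, with little sensory labeling. That estimate rests on limited evidence from a substitute dye, Rhod-2 AM. You can verify it by loading Rhod-2 in a borrowed GFP motor neuron line and counting the overlap.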